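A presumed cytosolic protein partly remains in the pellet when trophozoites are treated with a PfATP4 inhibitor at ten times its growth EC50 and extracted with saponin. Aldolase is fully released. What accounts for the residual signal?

Most likely, the dose is too low for complete release. Growth EC50 does not measure leakage, and aldolase can escape fully while another cytosolic protein partly remains. With KAE609, compare 0, 100 nM and 1 µM for two hours, using synchronised trophozoites in normal medium and the same saponin lot. Other inhibitors need their own titration. Loss at 1 µM, with EXP2 retained, supports a cytosolic location. The dose needed may vary by protein, so look for a plateau.

If signal persists, I'd consider these explanations, in order:

- It is bound to membranes or held in a large assembly, such as a ribosome, that escapes poorly through saponin pores.
- Some is inside a compartment that stays intact, such as the nucleus, ER, mitochondrion or apicoplast.
- Some is aggregated, particularly if it is tagged or overexpressed.

Confirm that the band is the right size and, for a tagged protein, absent from the parental line. Then divide a treated pellet among buffer alone, 0.5 M NaCl, 0.1 M sodium carbonate at about pH 11, and 1% Triton X-100. Leave for 30 minutes on ice, spin, ideally at 100,000 g, and blot equal proportions of each fraction.

Release in buffer suggests slow escape, while release by salt suggests binding to a membrane surface, complex or chromatin. Carbonate frees both peripheral and luminal proteins, and release only by Triton suggests membrane anchoring. Resistance to everything favours aggregation.

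If an organelle remains plausible, image the extracted parasites with compartment markers, or test whether the protein resists proteinase K until Triton is added.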